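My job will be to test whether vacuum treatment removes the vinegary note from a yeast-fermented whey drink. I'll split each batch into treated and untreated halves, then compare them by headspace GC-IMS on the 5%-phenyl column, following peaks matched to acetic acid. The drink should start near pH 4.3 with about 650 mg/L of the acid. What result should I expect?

Batch variation needn't trouble me, because each batch supplies its own control.

What gives me pause is reading a shrinking signal as removal of a named substance. If other substances register in the same place, removing them looks like success, particularly when the target barely registers.

Ethyl acetate and diacetyl can together counterfeit three acetic acid peaks, and the acid can be invisible in fermented dairy even at 700 mg/L. Both aromas leave water more readily than the acid does. So I might see an impressive drop, having stripped out flavour and left most of the acid behind.

I can't assume that our instrument behaves this way, as labs get differing results. I'll first run the three standards separately, plus ethanol. Then I'll run a low-yeast whey ferment with at least as much assayed acid. If the peaks are absent there, I'll judge removal by a separate acid assay and provisionally reassign whichever peaks match the aroma standards. If diacetyl shares a position with the acid, I'll try the drift tube near 120 °C, if it allows that, or a polar column, and confirm separation before treating any batches.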